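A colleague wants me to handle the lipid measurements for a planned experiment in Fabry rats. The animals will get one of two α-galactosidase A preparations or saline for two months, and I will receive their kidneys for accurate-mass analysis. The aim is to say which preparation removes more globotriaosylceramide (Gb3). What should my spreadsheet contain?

It needs separate sums for Gb3 with zero, one and two extra hydroxyls. In male Fabry mouse kidney, eight weeks at 0.3 to 1 mg/kg lowers only the first, leaving about half the total, so tied totals need not mean equal treatments. Rats may differ, and I will check by expressing each class, normalized to standard and protein, against saline controls. If the hydroxylated forms are minor or fall in step, I will keep the total. If they are substantial and unchanged, I will first try comparing non-hydroxylated sums alongside it.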